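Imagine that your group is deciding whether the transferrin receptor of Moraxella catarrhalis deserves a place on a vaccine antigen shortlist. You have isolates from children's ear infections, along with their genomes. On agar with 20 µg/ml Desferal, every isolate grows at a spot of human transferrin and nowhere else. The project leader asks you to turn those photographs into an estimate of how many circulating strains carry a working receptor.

You will be tempted to answer that they all do. But ask what an isolate with a broken receptor would look like. At that dose, it could look exactly the same, probably because transferrin gives up a little iron to other transporters. Your estimate could be inflated, and the shortlist would inherit the error.

So before you count anything, take a reference strain and its TbpA-null derivative through a series from 10 to 50 µg/ml. You want the interval in which the reference is vigorous and the null does not grow. Rescreen the collection well inside that interval, carrying the null along every time. If you cannot obtain one, begin at 50 and label receptor dependence unverified. Should lactoferrin join the project, it needs its own series.

Be careful with the negatives, too. Near the top, a faulty accessory transporter such as CopB can prevent growth despite intact receptor genes. Retest those isolates toward the bottom of the interval. Finally, boundaries from one background may not hold in another, so check them in your main lineages. Then calculate your fraction.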